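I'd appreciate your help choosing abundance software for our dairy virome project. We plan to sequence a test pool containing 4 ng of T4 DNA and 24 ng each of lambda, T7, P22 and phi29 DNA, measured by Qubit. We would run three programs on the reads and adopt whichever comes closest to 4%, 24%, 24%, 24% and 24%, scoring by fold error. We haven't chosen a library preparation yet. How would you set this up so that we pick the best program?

Your answer key needs attention first. T4 has glucosylated, hydroxymethylated DNA, and in the preparation I recommend, a nominal 4% becomes roughly 8 to 14% of reads. Your scoring would penalize a program that reports this correctly and could reward one that misses T4 reads.

1. Use single-stranded ligation, either SSLR or xGen, and keep to the same one for the project. It retains T4 and recovers ssDNA phages nearly in proportion. Multiple displacement amplification would leave almost no T4 to classify, while Nextera would undercount ssDNA in your real samples about thirtyfold.

2. Before mixing, put the T4 and lambda stocks through the same RNase treatment and cleanup. Measure both on the NanoDrop and the Qubit, and divide the first reading by the second for each stock.

3. If T4's quotient is still much higher, divide it by lambda's and call the result k. Quotients of 3.0 and 1.2, for instance, would give 2.5. Assign the ordinary phages a k of 1.

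4. Pool by Qubit as planned. Multiply each mass by its k and divide by the total of those products. In this example, T4 would get 10/106, or about 9%, and each other phage would get 24/106, or about 23%. These figures are a first approximation that may be off twofold, so they are too coarse for ranking software.

5. Map the reads directly to the five known genomes. Check that the four ordinary phages are about level. If they are, a T4 surplus near the predicted size is no reason to remake the library.

6. Put all three programs' outputs on the same basis, as fractions of reads, since some tools report abundances adjusted for genome length.

Score each program against the directly mapped fractions, and adopt the one that matches them best.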